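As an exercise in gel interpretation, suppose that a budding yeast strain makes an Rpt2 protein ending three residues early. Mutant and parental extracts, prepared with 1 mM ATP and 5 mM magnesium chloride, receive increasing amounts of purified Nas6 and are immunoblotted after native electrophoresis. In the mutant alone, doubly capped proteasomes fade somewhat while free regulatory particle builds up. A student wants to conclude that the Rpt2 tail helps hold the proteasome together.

The student's reading is sound. A truncation can understate a tail's role when it leaves part of the HbYX docking motif behind. In particular, Rpt2 lacking just its final residue shows no detectable response to Nas6, although equivalent Rpt3 and Rpt5 mutants do. Here the protein ends three residues early, so the motif is entirely absent and no further allele is needed.

Proceed with the ordinary analysis. Compare every treated lane with the untreated lane from the same strain, using both the regulatory particle and core particle blots. Loss of doubly capped complexes paired with gain of free regulatory particle signifies dissociation, and the stable parent ties it to the mutation. As routine controls, confirm that ATPγS preincubation prevents the shift and that Rpn14 does not cause it.

A modest change is expected, since Rpt2 mutants respond less than Rpt3 or Rpt5 mutants. Report that the tail contributes to the stability of the interface. The conclusion is qualitative, giving no binding constant and leaving open whether Nas6 forces particles apart or captures them after release.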